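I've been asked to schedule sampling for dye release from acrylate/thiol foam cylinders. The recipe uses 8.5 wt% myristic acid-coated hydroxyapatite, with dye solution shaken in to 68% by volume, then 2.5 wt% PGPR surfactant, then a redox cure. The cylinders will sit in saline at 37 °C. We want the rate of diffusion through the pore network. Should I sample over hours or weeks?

That depends on having a network, and the ingredient meant to open one arrives in small quantity at an interface already taken. Whatever settles on a surface first can shut out what follows.

Here the mineral shells would probably admit little PGPR, and the pores could cure closed. I'd then spend weeks timing leakage through polymer walls and report it as slow pore diffusion.

Putting PGPR in with the particles is no escape, since that can prevent a stable emulsion. I'll dilute it in an equal mass of the recipe's thiol and add it between the second and last of three aqueous portions. I'll stay with shaking, because the centrifugal mixer may not emulsify this. Other labs' results are mixed, so I'll compare early, intermediate and final addition at 2.5%, check for windows by electron microscopy, and set the schedule from a pilot on an open foam.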